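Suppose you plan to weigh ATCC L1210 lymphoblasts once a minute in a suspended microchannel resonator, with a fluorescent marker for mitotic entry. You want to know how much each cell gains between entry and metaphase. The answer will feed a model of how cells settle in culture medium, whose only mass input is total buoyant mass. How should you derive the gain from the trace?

Each reading sums the buoyant contributions of everything in the cell, so a difference between readings includes everything gained or lost. In these cells, swelling contributes to the early mitotic gain. Calling that gain biosynthesis would therefore require a run with swelling inhibited, plus a translation check.

Your settling model, however, takes total buoyant mass, and a picogram counts equally whatever its composition. The untreated trace already measures that quantity. Calculate gain = buoyant mass at metaphase − buoyant mass at entry for each cell, and put those values into the model.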